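Why would a sound tool fail in new surroundings? Take MAD7, a gene-editing enzyme. In the yeast Komagataella phaffii it works poorly with a standard nuclear targeting signal, and usually much better with one from the yeast itself. Perhaps more reaches the nucleus, though that remains untested.

Or take an NADPH sensor that behaves beautifully when purified but won't accumulate in chloroplasts until its linker is shortened. We don't know why. Both raise the question of whether the tool is actually at its workplace.

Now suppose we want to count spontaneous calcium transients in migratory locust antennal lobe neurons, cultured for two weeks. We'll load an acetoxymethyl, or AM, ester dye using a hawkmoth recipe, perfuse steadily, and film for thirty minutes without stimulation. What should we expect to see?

Again we're trusting a transplanted tool to be in position, and if it isn't, we'll underestimate activity. For nucleus or chloroplast, read cytosol. Our dye can get there, but locust neurons swiftly pack away and throw out several common AM indicators. We may well see speckled, dimming cells whose small transients vanish, and wrongly call them silent.

We have no targeting signal to fix, so we change dyes. Start with Cal-520 AM, which loads these cells well, at 8 µM for ninety minutes at 30 °C. Then expect small transients in some neurons. Before believing any flat trace, finish with 5 µM calcimycin, an ionophore that lets calcium in, and make sure that cell brightens strongly.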